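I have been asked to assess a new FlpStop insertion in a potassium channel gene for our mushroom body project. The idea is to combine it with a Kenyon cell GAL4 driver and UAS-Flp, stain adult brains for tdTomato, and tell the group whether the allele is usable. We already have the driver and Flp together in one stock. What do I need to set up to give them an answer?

I really owe them two answers: whether the allele can work at all, and whether it reports in Kenyon cells. One cross answers both only if it comes out red.

Having GAL4 and Flp in a cell is no guarantee. The Gad1 and VGlut insertions label no adult Mi1 neurons, yet light up many neurons with a pan-neuronal driver, and ChAT and Rdl label most Mi1 cells. The dark result is established only for those two insertions with one Mi1 driver, but I have no grounds to assume that my locus is safe. Perhaps cells that shut off a gene shut off its reporter too, or perhaps Flp cannot flip the cassette there. Nobody has settled that, so I won't try to predict the outcome from expression data.

First I need to see the cells regardless of the cassette. I'll combine the allele, driver and UAS-Flp with an independent UAS-GFP, and count red among green in several brains. I'll stain no-Flp flies alongside them. If those are dark and most experimental cells are red, the red cells carry inverted cassettes and we can start without further crosses.

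If few or none are red, I must resist reporting a bad stock. I'll cross it to nSyb-GAL4 with UAS-Flp and stain adults 5–7 days after eclosion. I know of no comparison with other checks, but it costs just one cross, and red neurons would show that the allele can invert and express. A blank brain would settle nothing, since the same effect could cover all neurons, so I would check the cassette by PCR before throwing anything away.

I'll also try our driver with an allele known to label Kenyon cells. If that fails, I'll work on the driver, Flp or staining.

If both controls are red, I'll report a problem specific to this pairing, with its cause unresolved. We will keep the stock and test inversion or gene loss directly before interpreting any mushroom body phenotype.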